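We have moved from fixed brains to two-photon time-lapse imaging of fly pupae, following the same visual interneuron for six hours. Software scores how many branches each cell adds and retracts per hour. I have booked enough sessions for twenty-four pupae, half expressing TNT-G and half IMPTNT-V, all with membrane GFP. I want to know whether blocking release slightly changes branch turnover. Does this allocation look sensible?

Split the sessions three ways, adding matched pupae that carry only the driver and GFP. IMPTNT-V can itself alter branching a little and may retain activity, so your planned groups could shift together and hide a subtle effect. Following each cell over time does not fix this, because the construct is present throughout. For each rate, compare both toxin lines with GFP alone and with each other, giving confidence intervals. Evidence for the control's effect is slim, so let your own interval show whether it is negligible, adding pupae if necessary.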